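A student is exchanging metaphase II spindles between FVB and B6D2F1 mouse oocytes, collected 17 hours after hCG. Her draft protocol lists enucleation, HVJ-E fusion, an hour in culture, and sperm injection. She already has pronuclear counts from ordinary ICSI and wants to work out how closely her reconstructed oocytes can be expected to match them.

Begin with what is counted. Normal fertilization is F = N/R, where N is the number of zygotes with two pronuclei and a second polar body, and R is the number reconstructed.

In ordinary ICSI, the oocyte stays arrested until sperm activates it. Aspiration and fusion introduce a competing trigger, probably calcium entry, even with HVJ-E. An hour's wait lets triggered cells reach anaphase without sperm.

Let C be the ICSI-only rate, a the fraction lost to early activation, m the additional loss from injecting a freshly fused membrane, and b the loss from cytochalasin blocking polar body extrusion. A rough model is F = C(1 − a)(1 − m)(1 − b).

Injecting first addresses both a and m, while a low drug dose and washing should limit b. F can therefore approach C. However, sperm also restarts meiosis, so the exchange should follow without pauses, in small groups.

1. Inject the intact recipient well clear of its spindle.
2. Transfer it immediately to 2.5 µM cytochalasin B for 5–10 minutes.
3. Withdraw its spindle through a pipette of 15 µm inner diameter.
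4. Draw the donor spindle into a 12 µm pipette.
5. To limit mitochondrial carryover, move this karyoplast into 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium mixed 5:3:2. Push out the cytoplasm at each end in turn and swing it off without breaking the membrane.
6. At once, expose half the karyoplast to HVJ-E for 40–60 seconds, pass it under the zona, and hold it against the recipient for 3–5 minutes.
7. Wash the fused cell thoroughly, culture it, and score F.

The mechanism rests on qualitative staining, and the benefit is inconsistent across laboratories. She should compare both orders within sessions, with about 80 age-matched oocytes each and concurrent ICSI controls. Staining tubulin and DNA in spare transfer-first cells just before injection will show whether anaphase has already begun.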